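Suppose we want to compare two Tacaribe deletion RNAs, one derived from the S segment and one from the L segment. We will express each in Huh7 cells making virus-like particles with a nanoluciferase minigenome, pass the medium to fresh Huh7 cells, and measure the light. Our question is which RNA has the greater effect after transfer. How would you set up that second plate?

Many of you will want to add nucleoprotein and polymerase, NP and L, because they give much more light. But with 15 nanograms of NP plasmid and 55 of L in each well of a 96-well plate, interference by deletion genomes mostly drops out of view. The medium contains less minigenome, and the reading scarcely shows it. A strong inhibitor and a weak one could tie.

So we prepare two sets of targets, one with helpers and one left untransfected, and we plan to rank on the untransfected set. Having both also tells us whether our particular RNAs are masked to the same degree.

Start the producers in 12-well plates with a limiting 25 nanograms of NP and 100 of L. You need four groups: each deletion RNA, no deletion RNA, and no polymerase. Transfer at 72 hours, and read 72 hours after that.

Now, untransfected cells are dim, so how do we know they are measuring anything? Give them the deletion-free medium neat, then at one in three, one in ten and one in thirty. Wash after uptake and read some spare wells on the spot. That tells you how much luciferase simply travelled with the medium. The no-polymerase group gives you background. Your final signal should be clearly above both and step down with dilution.

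What if it isn't? The first thing to try is the producer dose adjusted for area. Divide by about twelve, giving roughly 2 nanograms of NP and 8 of L, and titrate to the least that reads clearly. Nobody can promise that this avoids masking, so believe a negative only if dilution and a known inhibitory genome both bring the light down.

If the untransfected cells pass, subtract background and divide each RNA's signal by the deletion-free control. That fraction covers reduced delivery and any further interference together. Choose the RNA with the consistently smaller fraction as the stronger inhibitor after transfer.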